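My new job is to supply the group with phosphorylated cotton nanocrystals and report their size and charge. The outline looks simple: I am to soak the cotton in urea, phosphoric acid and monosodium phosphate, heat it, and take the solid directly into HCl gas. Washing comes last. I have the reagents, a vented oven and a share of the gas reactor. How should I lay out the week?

My instinct is to treat the oven as a dryer and empty it the next morning. But with washing left until last, everything still in the cotton will meet the acid. When this mixture gets a shortened cure, HCl gas blackens it almost instantly at room temperature, and there is no getting it back. I would have no time to notice trouble and close the valve. A cure of 72 hours at 105 °C avoids that, so the week has to be arranged around it.

Could I judge by looking? No, because urea is white and breaks down slowly at that temperature. The mixture goes on losing mass for at least two days, well after it first seems dry. Urea or its breakdown products probably cause the blackening, but I don't need to settle that to use the long cure.

On Monday morning I'll mix cellulose, phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7, counting the cellulose as anhydroglucose. It will go in at 105 °C with the exhaust running and a note on the door giving the finishing time.

On Tuesday and Wednesday I'll leave it alone, even if it starts to color. I expect a full cure to give a slightly brown skin over a colorless interior, and the gas will darken that only a little.

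On Thursday, once the 72 hours are up, I'll blend the solid and let it take up moisture from the room. The hydrolysis needs that water, and about 6.5 wt% of the whole mixture will do.

On Friday I'll give it four hours in 1.1 bar HCl at room temperature, then wash it. Dispersion, sizing and titration can follow.

If the group later wants a quicker cure, I'll first split a small batch between that schedule and this one, condition and gas both halves alike without washing, and drop the quicker one if only it turns black. For now, I'm signing up for the oven from Monday to Thursday.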